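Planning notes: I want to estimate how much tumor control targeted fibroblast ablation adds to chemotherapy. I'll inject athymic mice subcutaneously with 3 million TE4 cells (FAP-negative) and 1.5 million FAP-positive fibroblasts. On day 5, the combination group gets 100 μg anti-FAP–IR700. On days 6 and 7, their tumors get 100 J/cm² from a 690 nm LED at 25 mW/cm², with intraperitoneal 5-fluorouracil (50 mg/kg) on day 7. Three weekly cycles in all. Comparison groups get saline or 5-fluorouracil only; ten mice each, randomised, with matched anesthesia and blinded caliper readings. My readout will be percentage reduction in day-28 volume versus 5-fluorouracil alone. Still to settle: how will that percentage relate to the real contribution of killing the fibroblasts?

Besides losing fibroblasts, the combination group receives light and an antibody–dye conjugate, neither of which is given to the 5-fluorouracil group. Any independent effect of these would be credited to ablation. Each exposure lasts 4,000 seconds, or about 67 minutes, so anesthesia could matter, but it is matched.

Light could heat the tumor, slowing growth or improving drug delivery. However, heating depends mainly on irradiance, and 25 mW/cm² should warm perfused tissue by roughly a degree or two at most. That is well short of the sustained temperatures above about 41°C used for therapeutic hyperthermia.

The conjugate could also act without killing its intended target. Yet antibody binding to FAP alone generally does little to tumor growth, and IR700 is hydrophilic and kills efficiently mainly when bound to a cell. FAP-negative TE4 cells should therefore be largely spared. Some damage from unbound conjugate is possible, but it is unlikely to rival a substantial targeted effect. An irradiated isotype–IR700 plus 5-fluorouracil group would be most useful if the benefit proved small.

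Finally, calipers count stroma as tumor, so removing fibroblasts could simply remove bulk. Although they form a third of the inoculum, they expand far less than the carcinoma cells and should contribute little volume by day 28.

The percentage should therefore be a reasonable estimate of what fibroblast ablation adds to this regimen, with at most a modest upward bias. It includes downstream consequences, such as lost growth support and better drug access. It does not distinguish chemosensitization from an additive effect, which would require an ablation-only group.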